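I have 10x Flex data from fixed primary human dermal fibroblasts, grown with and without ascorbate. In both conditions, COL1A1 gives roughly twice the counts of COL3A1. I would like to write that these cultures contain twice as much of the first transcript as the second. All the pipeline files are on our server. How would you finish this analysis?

That claim could mistake probe performance for abundance. A gene's probes can differ over a hundredfold, and unequal numbers of working probes could explain your entire gap.

Using the raw probe matrix, calculate each probe's mean over real cells from both conditions, zeros included. Discard probes below 20% of their gene's best, average the remainder within each cell, and normalize. See whether the gap persists, also trying 10% and 30%. This adjustment is unvalidated, so report both versions as relative signal, and claim a transcript ratio only with independent measurement.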